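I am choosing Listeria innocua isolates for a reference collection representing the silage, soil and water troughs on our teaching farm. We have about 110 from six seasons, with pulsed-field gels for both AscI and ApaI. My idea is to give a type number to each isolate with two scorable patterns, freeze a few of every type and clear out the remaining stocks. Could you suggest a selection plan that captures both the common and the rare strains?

Discard nothing yet. ApaI can fail on every member of an L. innocua clone that types cleanly with AscI, so your rule might throw away the farm's commonest, longest-standing strain.

Sort the whole collection by AscI pattern. Where ApaI gave nothing, try one freshly made plug next to a proven ApaI-positive control. If the control cuts and your plug responds only to AscI, give the isolate a type number based on its AscI pattern and "ApaI non-typeable" status. Freeze representatives from several seasons and materials, because sequencing may yet separate them.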